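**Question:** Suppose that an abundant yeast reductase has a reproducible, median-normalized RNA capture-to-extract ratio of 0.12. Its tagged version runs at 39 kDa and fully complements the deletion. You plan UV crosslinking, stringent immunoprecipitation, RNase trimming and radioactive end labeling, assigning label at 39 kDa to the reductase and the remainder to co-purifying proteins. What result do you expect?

**Model answer:** One might fear that the tag wrecks the protein, but full complementation argues against this. The riskier feature is that identity is assigned from a single typical property. Errors then fall on whichever true cases lack it, making the population appear more uniform than it is. Single-cell analysts risk this when they discard expression patterns matching no known pathway, which can represent real differences among cells.

Here the property is mass. Uniform weak binding should give faint label at 39 kDa, but efficient binding by a minor form could place it far away. The plan would then credit a contaminant and reject the reductase. This pattern has limited precedent, and the ratio cannot distinguish the two outcomes.

I would therefore probe the imaged membrane for the tag and match bands at every size, requiring label to vanish in untagged and no-UV controls. Each species' net radioactivity should be divided by its own unsaturated tag signal. A minor tag band without UV shows that crosslinked RNA did not cause the shift, but not that the form existed in cells. Reporting a subpopulation requires excluding cleavage after lysis, particularly for faster bands, through lysate incubation, protease inhibitors or tagging the opposite end. Since labeling efficiency varies, even a blank 39 kDa band may bind RNA.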